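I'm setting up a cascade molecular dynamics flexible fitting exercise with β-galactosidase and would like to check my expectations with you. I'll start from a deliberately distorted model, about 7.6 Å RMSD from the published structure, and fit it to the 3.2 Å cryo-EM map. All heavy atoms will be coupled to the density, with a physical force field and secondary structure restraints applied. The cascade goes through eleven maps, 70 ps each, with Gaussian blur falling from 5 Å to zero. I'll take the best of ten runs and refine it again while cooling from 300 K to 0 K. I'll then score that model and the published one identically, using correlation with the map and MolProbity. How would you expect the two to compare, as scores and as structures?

The first question is whether the model can travel far enough in the time allowed. Eleven stages give 770 ps, which is far too short for spontaneous refolding, but this motion is driven by the map. A 5 Å Gaussian blur creates broad basins comparable to the 7.6 Å displacement, and steered domains can move several ångströms in tens to hundreds of picoseconds. Side chains can settle as detail returns. A misregistered strand or tangled loop could remain trapped, but with a distorted version of the correct fold and ten attempts, such errors should be local.

Fitting noise is the other concern, since the same map guides and scores the model. The tetramer has roughly 33,000 heavy atoms, or 100,000 coordinates. Its volume of roughly 560,000 cubic ångströms contains about 70,000 independent map values at 3.2 Å, or fewer distinct ones after symmetry averaging. That looks unfavourable, but bonds and angles leave only around 20,000 torsions, further limited by packing and secondary structure restraints. At ordinary coupling strengths, noise can nudge weakly resolved side chains but cannot appreciably move the backbone core. The published model was also fitted to this density, so any extra advantage should be small. Half-map validation would matter mainly for claiming that a slight correlation gain means greater accuracy.

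MolProbity responds to something different. The force field strongly penalises atomic overlaps, and cooling removes thermal distortions, so the procedure directly improves much of what that score measures.

The fitted model should therefore have about the same map correlation as the published one, with a comparable or probably better (lower) MolProbity score, chiefly through fewer clashes. The structures should be very similar, with a backbone RMSD of roughly 1 Å and larger differences in surface loops, termini and poorly resolved side chains. That would represent successful recovery with cleaner geometry, without establishing greater accuracy.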